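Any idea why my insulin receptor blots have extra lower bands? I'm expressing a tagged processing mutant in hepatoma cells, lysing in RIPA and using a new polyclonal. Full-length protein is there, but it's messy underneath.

My best bet is cleavage products. The proreceptor runs near 190 to 210 kDa, alpha near 135 and beta near 95. Hepatoma cells make their own receptor, which your polyclonal may detect, and your mutant may still be partly processed, even if it resists cleavage in another line. Degradation during lysis and nonspecific binding come next.

Run empty vector, wild type and mutant together, probing with both anti-tag and the polyclonal. Bands in empty vector are endogenous or nonspecific, and knockdown distinguishes those. A tagged band matching the wild-type subunit suggests residual processing, so check that the furin site is fully disrupted. If it is, look for other Arg-X-X-Arg motifs, since a cut nearby could give almost the same size.

Include cells lysed directly in hot SDS buffer. If that cleans things up, keep your RIPA ice-cold with fresh protease inhibitors. For nonspecific bands, dilute the polyclonal further, load less, or rely on the tag.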